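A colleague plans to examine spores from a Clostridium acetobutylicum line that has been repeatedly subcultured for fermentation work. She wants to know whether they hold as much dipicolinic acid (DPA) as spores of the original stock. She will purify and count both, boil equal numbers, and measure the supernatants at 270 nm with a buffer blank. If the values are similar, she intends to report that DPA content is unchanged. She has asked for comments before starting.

Reading boiled supernatant against buffer is the customary shortcut, and its weakness is that it credits all the absorbance to DPA. In Clostridium difficile, spoVAC and dpaAB mutant spores have almost no DPA, yet their supernatants can absorb strongly before they are ever boiled. It has not been established whether other species or partial DPA losses behave this way. Still, her conclusion would rest on two similar readings, which is just what such a background could produce, and checking takes only one more aliquot per preparation.

I recommend that she divide each preparation, from both the subcultured line and the original stock, into two equal samples of about 2 × 10^7 spores in 1 ml of buffer. She should boil one for an hour and leave the other at 37°C for an hour. Each control must come from the same preparation as its boiled partner, because the background seen in C. difficile differs between preparations.

She should then spin down the spores, measure both supernatants at 270 nm, and save the remaining liquid. Boiled minus unboiled gives the rise with shared background removed. Her report should show the two original readings alongside that rise.

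If the unboiled values are low and both lines rise by a similarly large amount, this artifact is not hiding a loss, and she can make her comparison by absorbance as intended.

Any other outcome, such as a high unboiled value or a weak rise, calls for terbium fluorescence before she concludes anything. For that, she should mix 10 µl of each saved supernatant with 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. After 15 minutes she should read emission at 545 nm with excitation at 270 nm, including DPA standards in the same buffer. She should then report DPA as unchanged only if the terbium amounts per spore agree.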